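Can removing more leave you with more? Talin is a protein that folds back on itself and has several similar binding domains. Deleting one proven binding domain can increase the partner it captures, possibly because the protein opens and exposes other sites.

A receptor's outer portion, displayed on yeast, can be almost invisible to antibodies that recognize its fold. Trimming a short water-repelling segment improves matters, probably by reducing clumping inside the cell. In both cases, one piece hides what the rest can do.

Exercise.

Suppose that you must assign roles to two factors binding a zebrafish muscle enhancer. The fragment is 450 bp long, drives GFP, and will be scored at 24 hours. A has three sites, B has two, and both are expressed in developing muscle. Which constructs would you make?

Solution. This enhancer also has parts that could suppress one another. B's sites may correspond to the troublesome segment, with A normally neutralizing them. Mutating A's sites would then extinguish GFP and falsely suggest activation, while mutating B's would do little. This happens in a fly enhancer, but in fish it is only a suspicion.

Build the wild type, both single mutants and the double, using substitutions, since trimming would alter spacing. Normalize to a reference reporter. Assign neither role until you have compared the double with the A mutant. Rescue, when B's mutation alone does little, indicates that A blocks repression by B.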